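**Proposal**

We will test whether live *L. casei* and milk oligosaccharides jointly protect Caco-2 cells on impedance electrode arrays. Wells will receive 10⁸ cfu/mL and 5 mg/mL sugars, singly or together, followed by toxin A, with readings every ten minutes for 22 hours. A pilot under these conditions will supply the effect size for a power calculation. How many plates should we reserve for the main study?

**Review**

The calculation will inherit everything from one starting dose of a self-replicating ingredient. When two arms differ in how well they support growth, starting both near saturation can remove the difference between them. Replication cannot restore it.

Here the arms are bacteria with and without sugars. In filter-grown T84 cells with *L. rhamnosus*, synergy is lost above 10⁷ cfu/mL, perhaps partly through such saturation. The evidence is narrow, and your strain and electrodes may behave differently. I nevertheless suspect that the pilot will return a tiny effect, and tell you either to buy an absurd number of plates or to give up.

Spend the pilot on dose first. Put 10⁵ cfu/mL near the middle of a tenfold series from 10³ to 10⁸, with and without sugars, under toxin. Select the largest gain over the summed single treatments. Don't substitute a steady toxin-free trace, which an overdose can also give, or a neutral pH, since protective cultures can approach 5. Repeat the chosen dose independently, and calculate the plate number from that repeat.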